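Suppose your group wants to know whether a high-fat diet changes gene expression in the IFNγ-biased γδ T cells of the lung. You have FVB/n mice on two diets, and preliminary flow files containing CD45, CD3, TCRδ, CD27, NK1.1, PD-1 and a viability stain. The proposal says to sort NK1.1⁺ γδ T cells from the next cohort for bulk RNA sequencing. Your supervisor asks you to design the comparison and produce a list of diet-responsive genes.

Your gene list depends above all on which cells enter the tube, so we begin there. In C57BL/6J mice, NK1.1 is a reasonable guide to CD27⁺ IFNγ-biased cells. Move to FVB/n and it changes sides, becoming higher on CD27⁻ IL-17-biased cells, notably Vγ6⁺ cells. Those are the biggest γδ population in the lung. You would probably be sequencing their response to diet, and no statistical adjustment would recover the cells you had discarded.

First, open the files you already have and display NK1.1 against CD27 for each diet. Run C57BL/6J lung alongside if you can. The evidence for the reversal is modest, so see it in your own animals.

Second, rewrite the sort. Take live, single CD45⁺ CD3⁺ TCRδ⁺ lymphocytes, set the CD27 threshold from a fluorescence-minus-one control, and collect everything above it. Bank the CD27⁻ cells as your IL-17-biased reference. Should you demand NK1.1 as well, to be safe? No, because that has no established advantage here, costs precious cells and may enrich Vγ6⁺ contaminants. Swapping in NKG2D also fails, as it favors CD27⁻ cells in both strains.

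Third, pilot the sort on both diets. You want very few CD3-bright, PD-1-high cells in the product, since unequal Vγ6⁺ contamination could masquerade as gene regulation. Treat spare cells from each fraction with PMA, ionomycin and brefeldin A for three hours, and stain for IFNγ and IL-17A.

Fourth, plan your pools. Expect about 5,000 sorted γδ T cells from a lung, with fewer than half being CD27⁺. Build several independent pools per diet, and balance the diets across sorting days.

Finally, sequence unstimulated CD27⁺ cells and compare diets with the pool as your replicate. Report the genes as changing in a CD27⁺ IFNγ-biased population. That wording matters, because this gate only enriches, and some cells outside it express Ifng too.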